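In 10 mM magnesium, the repair enzyme APE1 readily cuts DNA where a base is missing, but hardly touches such sites bearing a peptide. With a hundredth of the magnesium and slightly acidic buffer, those sites are slowly cut. The preference is unexplained.

Pectate lyases, which degrade plant cell walls, differ widely in preferred acidity. Inject several into leaves in one buffer, and a potent enzyme can appear feeble. In each example, uniform treatment handicaps a candidate that works best elsewhere.

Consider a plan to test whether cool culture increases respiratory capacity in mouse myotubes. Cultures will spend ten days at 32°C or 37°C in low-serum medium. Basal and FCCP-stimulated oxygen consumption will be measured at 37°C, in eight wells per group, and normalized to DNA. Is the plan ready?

The groups are prepared differently but share a test condition, so ability may be confused with suitability to the test. Temperature replaces buffer, and the cooled myotubes are the candidate at risk of being underrated.

White adipocytes give grounds for concern. After adaptation to 31°C, their basal respiration is about 2.5-fold higher at either assay temperature, yet their higher maximum at 31°C can disappear at 37°C. Equal maxima there establish neither unchanged capacity nor lost reserve. The cause is unresolved, and myotubes need their own check.

Giving each group only its home temperature, as one might give each lyase its best buffer, would confuse adaptation with the immediate effect of warmth. Instead, assay both groups at 32°C and 37°C, titrating FCCP in all four conditions. Compare within each temperature, and test whether the difference in maxima depends on assay temperature.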